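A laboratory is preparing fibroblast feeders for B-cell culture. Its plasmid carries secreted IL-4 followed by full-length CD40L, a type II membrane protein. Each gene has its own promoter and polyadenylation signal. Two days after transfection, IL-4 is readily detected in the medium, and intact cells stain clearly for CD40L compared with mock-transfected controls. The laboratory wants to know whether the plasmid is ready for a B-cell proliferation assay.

A hasty verdict that the genes must be swapped would send a working plasmid back for needless cloning. The concern behind that verdict applies when a secreted protein and a type II membrane protein share one reading frame, joined by a 2A peptide. There, placing the membrane protein second can nearly eliminate its display while sparing secretion, so it goes first by default, although the evidence is limited to one protein pair.

Here each gene has its own promoter and polyadenylation signal. CD40L is translated from its own message, by ribosomes that have not just made IL-4, and there is no 2A junction. The staining also shows directly that it reaches the surface.

The expression data can therefore be read at face value, and the work proceeds as usual. Arrest the growth of the feeders, add dye-labeled B cells, and measure dye dilution after about four days. Include mock-transfected feeders as a negative control and a known B-cell stimulus as a positive control. Repeat the ELISA and surface stain for each new batch.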